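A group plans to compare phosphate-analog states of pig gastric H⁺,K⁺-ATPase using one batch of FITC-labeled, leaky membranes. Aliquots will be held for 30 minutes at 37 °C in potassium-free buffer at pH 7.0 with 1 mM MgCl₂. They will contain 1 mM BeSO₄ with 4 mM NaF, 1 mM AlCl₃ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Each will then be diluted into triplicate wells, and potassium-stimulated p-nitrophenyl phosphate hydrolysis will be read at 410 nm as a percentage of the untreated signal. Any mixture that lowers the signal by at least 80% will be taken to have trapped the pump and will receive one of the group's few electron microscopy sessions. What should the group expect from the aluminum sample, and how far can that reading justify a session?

Aluminum fluoride with magnesium mimics phosphate at the catalytic aspartate and holds this pump in an E2-P-like state. Potassium-stimulated p-nitrophenyl phosphate hydrolysis needs that same site, so we would expect strong inhibition.

Could FITC have silenced the enzyme already? It modifies a lysine in the nucleotide pocket and blocks ATP use, but largely spares hydrolysis of this small substrate. Our untreated membranes should therefore be active. Fluorescein's modest absorbance at 410 nm is shared across the batch, and leaky membranes let potassium reach its luminal sites.

Could we lose the signal without trapping? Free aluminum can inhibit enzymes or precipitate at neutral pH, but fourfold fluoride keeps it largely complexed. Thirty minutes at 37 °C in buffer is mild, and ordinary decay should also affect the untreated aliquot.

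Could magnesium fluoride be doing the trapping instead? Both ingredients are present, but aluminum binds fluoride much more tightly. At roughly three fluorides per aluminum, we would have only about 4 − 3 = 1 mM left, with 1 mM magnesium, compared with 10 and 5 mM in the deliberate magnesium fluoride mixture. That strongly favors the aluminum complex, although the activity reading cannot itself identify the ligand.

Conversely, real trapping might be underestimated if dilution and potassium allow reactivation during the assay. These complexes generally release slowly, but recovery remains a risk for a borderline result. It would not create a false pass.

We should expect the aluminum sample to lose at least 80% of its potassium-stimulated signal, and give it a session if it does, keeping the same trapping mixture for grid preparation. I am fairly confident it will pass, and more confident that a pass would mean trapped pump. The exact conformation is then for the microscopy to establish.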